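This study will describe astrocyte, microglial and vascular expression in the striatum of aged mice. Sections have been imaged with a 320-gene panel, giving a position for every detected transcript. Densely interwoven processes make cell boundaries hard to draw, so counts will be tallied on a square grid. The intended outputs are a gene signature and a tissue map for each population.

We will provisionally use 40 µm bins, where independent component analysis can still separate dispersed populations. Cell-sized bins risk splitting their signatures into lone genes. To fix the width, we will fit 100 components at each of 10, 20, 30, 40, 60 and 90 µm, defining contributors by |loading − mean| / standard deviation ≥ 3 within each component. We will adopt a width safely above that at which components with one, or at most three, contributors multiply, provided that it resolves the required anatomy and each target population shows several coherent markers.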